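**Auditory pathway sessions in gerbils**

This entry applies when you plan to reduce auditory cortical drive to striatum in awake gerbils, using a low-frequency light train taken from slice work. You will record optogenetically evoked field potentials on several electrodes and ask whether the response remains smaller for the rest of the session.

1. Pilot the train first. In awake mice, orbitofrontal 5 Hz barely shifts striatal responses, while 60 Hz strongly depresses them. Results vary across labs and pathways, so gerbils could go either way.
2. Record 30 minutes before and after induction, alongside time-matched animals given only test pulses, to account for drift.
3. Average electrodes per gerbil, since animals are the replicates, and calculate a confidence interval for the group difference.
4. Add animals if it is wide. If groups clearly match, confirm responses can change, then revise the train. Keep it if depression is clear and lasting.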